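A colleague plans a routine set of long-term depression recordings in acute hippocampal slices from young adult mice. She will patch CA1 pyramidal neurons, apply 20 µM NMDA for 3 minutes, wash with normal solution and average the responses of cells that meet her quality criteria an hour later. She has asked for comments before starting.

End the pulse with an immediate 5 minutes of the antagonist APV at 100 µM, and use artificial cerebrospinal fluid containing 1.3 mM Mg²⁺ and 1 mM ascorbate throughout. In practice, even this brief NMDA exposure depolarizes some neurons beyond recovery, so her quality criteria could select for resistant cells. Depression is still induced when the antagonist comes second. How many cells the change saves over washing, if any, hasn't been established. She should proceed with the revised protocol, include time-matched APV-only controls and report each group's losses.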